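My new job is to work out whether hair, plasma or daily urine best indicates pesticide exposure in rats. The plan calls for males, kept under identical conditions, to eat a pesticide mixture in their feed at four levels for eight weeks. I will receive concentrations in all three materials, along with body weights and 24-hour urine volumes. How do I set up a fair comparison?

Hair and plasma will enter as concentrations. My instinct is to give urine its best chance by turning it into amount excreted, but that could handicap it. In uniformly housed female rats dosed orally with pesticide mixtures, conversion lifts R² only marginally for most polar metabolites. For parent compounds and some other metabolites, the fit reportedly deteriorates. If that happened here, I might blame urine for a weakness that my arithmetic had introduced.

My animals are males and will take in their dose gradually with food, so I need to check that the pattern carries over. I will start from ng/mL and calculate concentration times volume in a second column. Body weights will probably differ by week eight, in which case volume and amount both go per kilogram.

My first plot will be volume against dose. If there is a shift, the two urinary measures carry different signals, and both belong in the final table.

If there is none, I will take each analyte's log concentration and the log volume, remove their dose-group means, and regress the first on the second. Log amount is log concentration plus log volume, so conversion changes the within-group variance by (1 + 2b) times the variance of centred log volume, where b is the slope. Scatter therefore shrinks only when b is below −0.5. An interval entirely below that value sends me to amount first. One that straddles it leaves concentration in place, with amount as a sensitivity analysis. Anything higher means concentration alone.

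Then I can compare the three materials on linear fit, rank correlation and how cleanly adjacent doses separate. I want all three because reduced log-scale scatter need not show up in linear R².

Urine will go into the comparison as ng/mL, except where these checks give me a clear reason to add or substitute amount.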